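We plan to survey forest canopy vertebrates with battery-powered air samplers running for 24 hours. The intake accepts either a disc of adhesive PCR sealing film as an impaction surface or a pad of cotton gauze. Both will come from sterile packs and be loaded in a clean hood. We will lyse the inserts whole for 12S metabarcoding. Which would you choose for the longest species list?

People usually fret about contamination during loading, but your clean hood deals with that equally for both.

The more important detail is that the insert ends up in the lysis buffer. You are therefore choosing an ingredient of the extraction as well as a trap, and the surface that grips best may be the one that the chemistry tolerates worst.

The film is the doubtful ingredient. Used as a passive collector, it gives multiple off-target PCR bands, for reasons still unsettled, and neither a different kit nor inhibitor removal rescues it. I suspect a pump won't help, and you could come down from the canopy with plenty of dust and no clean amplicons.

I would choose the gauze, kept dry, and pair it with DNeasy Blood & Tissue. Don't grease it or casually substitute another kit, as either change may cost about half the taxa, judging from passive sampling. Lyse for one hour without bead beating and elute twice with 50 µL.

Powered sampling needs its own confirmation, so first run equal-sized inserts in adjacent samplers, randomly assigning them to DNeasy or a second kit. Commit to cotton if it gives a clean band of the expected size and more wild taxa per insert.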